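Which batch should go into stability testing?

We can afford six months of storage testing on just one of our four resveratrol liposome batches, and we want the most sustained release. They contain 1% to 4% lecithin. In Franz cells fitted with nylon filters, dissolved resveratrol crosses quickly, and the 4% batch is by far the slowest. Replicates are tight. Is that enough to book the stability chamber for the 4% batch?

Best answer: Hold the booking until you know whether the slowness belongs to the liposomes. Lipid-rich vesicles may associate with a filter and imitate sustained release, enough to move a batch from fastest to slowest. Your solution contains no vesicles, so its speed cannot exclude this, and the filter could be producing that impressive gap.

Run all four batches and the solution on nylon and on another material of equal pore size, such as PTFE. Use about six cells each, presoak the filters in receptor medium and confirm that they wet.

Fit the straight part of sampling-corrected cumulative release per area against the square root of time. The slope gives the rate, and the squared horizontal intercept gives the lag. Then cut up each filter, sonicate it in ethanol for 15 minutes and assay the extract.

Calculate each batch's nylon-to-PTFE rate ratio with a confidence interval. If the ratio shifts with lecithin beyond scatter, a filter is influencing your choice. Drop any filter that is slower, lags longer and holds more drug. Pick your batch using one with short lags and low retention throughout, after checking the receptor for escaped lipid.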